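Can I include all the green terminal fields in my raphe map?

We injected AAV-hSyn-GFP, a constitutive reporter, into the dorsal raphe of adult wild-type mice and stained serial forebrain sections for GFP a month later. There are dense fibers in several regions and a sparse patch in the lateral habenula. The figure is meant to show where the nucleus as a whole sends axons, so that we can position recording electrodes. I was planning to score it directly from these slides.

Plot the labeled cell bodies in each brain first, because your map is valid only to the extent that they lie within the dorsal raphe. Virus can spread well beyond the needle tip or any co-injected beads. Set aside brains with substantial labeling in the neighboring periaqueductal gray or median raphe, then score the GFP slides as planned.

Extra staining becomes necessary when someone uses a Cre-dependent virus and calls the resulting axons serotonergic. Such vectors can leak into other neurons, so each field must then be confirmed by finding serotonin or its transporter within the GFP fibers. Your reporter is meant to label neurons of any transmitter type, and your question concerns the whole nucleus. A glutamatergic or GABAergic raphe axon is part of the answer, and demanding serotonin markers would discard real output.

Mark twisting, varicose fibers as terminal fields and smooth, straight ones as passing axons. Include the habenular patch if it has terminal morphology, note how consistently it appears across animals, and label the figure "dorsal raphe projections."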